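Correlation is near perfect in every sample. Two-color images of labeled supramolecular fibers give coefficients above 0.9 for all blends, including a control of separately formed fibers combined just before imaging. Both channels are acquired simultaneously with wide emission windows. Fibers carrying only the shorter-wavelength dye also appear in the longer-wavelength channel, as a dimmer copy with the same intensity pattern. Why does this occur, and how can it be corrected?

This is spectral bleed-through. The shorter-wavelength dye has a long emission tail that falls inside your wide second window, so with both lasers on, every fiber carrying it is recorded twice. Pearson correlation ignores absolute brightness, so even a dim copy can score highly. Your single-dye fibers demonstrate the problem, and the current coefficients can't be used as evidence of mixing.

The best correction is to reacquire the images:

- Scan sequentially, with only one laser and its matching detector active at a time. Switching by line minimizes movement between channels.
- Narrow the windows. For a typical green and red pair, start around 500 to 540 nm with 488 nm excitation and 580 to 630 nm with 561 nm excitation.
- Image each single-dye sample at the final settings, avoiding saturation. The opposite channel should be at background.
- Balance the brightness by reducing the shorter-wavelength label if it is much stronger.

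If a copy survives sequential scanning, check that the first laser really switches off, then look for excitation of that dye by the second laser or contamination of the stock. Moving to a far-red partner excited near 640 nm is the most dependable fallback.

Existing images may be recoverable if they are unsaturated and you have single-dye controls at identical settings. Subtract background, plot long-channel against short-channel intensity for the shorter-wavelength dye alone, and take the slope as the bleed-through fraction. Subtract that fraction of the short channel from each long-channel image. Use linear unmixing if leakage runs both ways.

Finally, calculate correlation within fiber masks or along traced fibers, because shared dark background inflates the coefficient even with clean channels. Your separately formed control should now show distinct single-color fibers and low or negative correlation across pooled fiber pixels, while fibers carrying both dyes on the same building block provide a practical upper limit. If the control still shows both colors together, check for bundling or rapid exchange by depositing the two populations one after the other.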